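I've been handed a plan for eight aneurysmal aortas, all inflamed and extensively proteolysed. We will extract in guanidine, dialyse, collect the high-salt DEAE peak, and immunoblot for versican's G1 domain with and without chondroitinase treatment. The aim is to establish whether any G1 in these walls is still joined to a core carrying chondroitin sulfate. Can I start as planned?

Only one fraction will be examined, and the target is probably split among several. That misleads whenever the retained portion is made to stand for the whole. Here, G1 cleaved from its charged chains will elute early. In aneurysmal aorta, enough goes that way to leave G1 peptides weaker in the high-salt peak than in the extract, which would spoil an estimate of total G1.

But I am asking whether a chain-bearing form exists. The fragments that escape have no chains, so they could never count towards a yes, and losing them can't create or erase the molecules that do. I need neither a total nor a percentage cleaved.

I'll go ahead, pool the late peak at about 650–900 mM NaCl, and look for large G1-reactive material that resolves into core protein bands after chondroitinase.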